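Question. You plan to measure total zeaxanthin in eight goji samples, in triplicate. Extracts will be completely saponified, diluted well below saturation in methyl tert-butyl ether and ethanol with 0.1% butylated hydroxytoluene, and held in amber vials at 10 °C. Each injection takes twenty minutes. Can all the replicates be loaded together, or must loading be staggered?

Model answer. Damage by light and oxygen is the obvious worry, but amber glass and the antioxidant address it. There remain eight hours of chilling, and customary temperature treatments can shift a mixture toward its hardier forms. Heating serum, for example, reduces the carrier-bound form of the signalling protein Wnt3a while larger assemblies persist.

In goji extracts, the vulnerable form is zeaxanthin dipalmitate, which fades at 10 °C, probably by crystallizing, and needs a 20 °C tray. That requires the very apolar ester to be present. Complete saponification removes its fatty acids, leaving free zeaxanthin, here too dilute to crystallize. Load all twenty-four vials together and run them at 10 °C with the ordinary calibration standards.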